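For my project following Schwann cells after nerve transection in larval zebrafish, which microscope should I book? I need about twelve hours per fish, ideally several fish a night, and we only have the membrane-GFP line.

Book a spinning disk confocal with a motorized stage and temperature control. It is gentle enough for twelve hours, resolves thin GFP-labeled membranes well, and lets you cycle through several fish in one dish.

I would start like this:

1. Mount four to six larvae on their sides, against the coverslip, in 0.8 to 1% low-melting agarose. Cover with embryo medium containing about 0.016% tricaine, hold at 28°C, and keep a lid on to limit evaporation.
2. Use a 20× objective of about NA 0.8 for cell movements, or 40× water or silicone immersion for fine processes. Water dries overnight, so use a dispenser or a water-matched immersion fluid.
3. Take 40 to 60 µm stacks at 1 to 1.5 µm steps every ten minutes, or every five for process dynamics. Begin with 100 to 200 ms exposures and the lowest usable 488 nm power.
4. Enable focus stabilization, leave about 15 µm spare above and below the nerve, and recheck after thirty minutes, since the fish can settle independently of the glass.
5. Image each nerve before cutting, record each injury time, and include an uncut fish to check for imaging damage. Confirm blood flow in the morning.

If you transect by laser, ask whether the system has an ablation unit. Otherwise, cut on another microscope and carry the same dish over, accepting that you will miss the first minutes.

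A point scanner is a good fallback, especially with resonant scanning, though you may fit in fewer fish. Light sheet is better if bleaching proves limiting, but many systems make multiple fish awkward. Two-photon is mainly useful for deep nerves or making the cut.

Membrane GFP shows bridging well, but touching Schwann cells are hard to separate. If you need individual tracks, inject a sox10-driven nuclear red construct at the one-cell stage. A glial gap also doesn't prove the axons are severed, so validate your cuts with acetylated tubulin staining in a few pilot fish.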